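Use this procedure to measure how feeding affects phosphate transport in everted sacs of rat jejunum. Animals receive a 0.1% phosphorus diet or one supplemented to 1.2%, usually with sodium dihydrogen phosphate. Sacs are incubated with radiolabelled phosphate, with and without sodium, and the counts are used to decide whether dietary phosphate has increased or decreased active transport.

1. Match diet pH first, because dihydrogen salts add acid that NaCl controls omit. Begin with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, targeting pH 7.2.
2. Adjust both finished diets until identical water slurries read alike, and balance cations. Buffering the incubation bath cannot undo what the rat ate.
3. Attribute increased transport to phosphate only if it persists after matching, since acidic food may produce a misleading rise.
4. Verify this locally with low, acidic and matched groups, because the supporting vesicle evidence is modest and labs disagree.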